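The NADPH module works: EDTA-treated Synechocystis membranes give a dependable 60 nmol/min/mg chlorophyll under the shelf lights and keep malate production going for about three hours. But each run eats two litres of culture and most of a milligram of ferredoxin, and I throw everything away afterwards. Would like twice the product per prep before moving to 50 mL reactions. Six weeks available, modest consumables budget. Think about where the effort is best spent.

I'd put the effort into light capture first, then lifetime, and recover the ferredoxin alongside both. EDTA uncouples the membranes by removing F1, but also strips their phycobilisome antennae, which cancels much of the gain in dim light. Adding them back could get you most of the way to double, though test it under your lamps.

1. In week one, find the limit. Split one prep into 200 to 500 µL reactions and separately double the light, ferredoxin (stay below 20 µM, where it inhibits), FNR and malate enzyme. Score total malate per mg chlorophyll, since a faster reaction may die sooner. At the three-hour stall, add fresh membranes, enzyme, or substrate plus NADP to separate aliquots and see which restarts.

2. In weeks two and three, restore the antennae if light helped. Treat lysate in 0.8 M potassium phosphate (pH 7.0, 20 °C) with 2% Triton X-100 for 30 minutes, clarify, and collect the blue band from a 0.25 to 2 M sucrose gradient in that buffer (150,000 g, 16 hours). Per mL, mix washed membranes (5 µg chlorophyll) with phycobilisomes (about 18 µg phycocyanin) in buffer with 10 mM MgCl2. Leave for 20 minutes in darkness at room temperature, then pellet. Raise the dose until the rate levels off. Compare with inexpensive 660 to 680 nm LEDs, which excite chlorophyll directly, at 50, 150 and 400 µmol photons/m²/s, holding 25 °C. If neither helps, raise whichever protein helped in week one.

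3. In week four, extend the run. If membranes fail first, try catalase (500 U/mL), SOD (50 U/mL) and 0.5 M betaine. If substrate or enzyme restarted it, feed that instead. Six hours at today's rate would also meet your target.

4. In week five, recycle the ferredoxin. Spin out the membranes, bind the supernatant to DEAE or Q resin, wash with 0.1 to 0.15 M NaCl, elute with about 0.5 M and desalt. Check its activity against fresh stock, and test whether half your usual dose is enough. Start freezing spent supernatants now.

5. In week six, combine the winners on two independent preps, then try 50 mL. Keep the liquid depth and chlorophyll concentration the same, using a shallow, gently mixed vessel to avoid extra self-shading.

I'd skip membrane reuse and immobilisation unless the spent membranes prove active. If PSII remains the weak point and water needn't be your electron donor, 5 mM ascorbate with 50 µM DCPIP lets you run on the sturdier PSI.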